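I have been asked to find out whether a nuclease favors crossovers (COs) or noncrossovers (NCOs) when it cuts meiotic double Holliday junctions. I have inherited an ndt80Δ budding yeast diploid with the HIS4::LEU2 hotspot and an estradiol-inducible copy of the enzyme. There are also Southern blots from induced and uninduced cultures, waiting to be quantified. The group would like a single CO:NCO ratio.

Before subtracting anything, I need to ask what the uninduced cells were doing. Arrested cells keep making double-strand breaks, so they keep making NCOs. The nuclease probably cuts the young intermediates behind those NCOs, although that is an inference. I would therefore subtract background that never formed in the induced culture, and an unbiased enzyme could look CO-specific.

I need that background to stop. Removing Sgs1 throughout meiosis would compromise the junctions themselves, so I will let them form normally and then end breakage.

1. I will add REC104-FRB, RPL13A-FKBP12, fpr1Δ and tor1-1, allowing rapamycin to pull a break-forming protein from the nucleus.
2. When Zip1 staining shows 80–85% of cells fully synapsed, around seven hours, I will add 1 µg/mL rapamycin.
3. About an hour later, I will sample, add 4 µM β-estradiol and continue to twelve hours.
4. Within that culture, I will divide COs gained since induction by NCOs gained. A value near one means unbiased cutting.

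Junctions and both products must plateau with rapamycin alone. Otherwise, I will check depletion and induce later.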